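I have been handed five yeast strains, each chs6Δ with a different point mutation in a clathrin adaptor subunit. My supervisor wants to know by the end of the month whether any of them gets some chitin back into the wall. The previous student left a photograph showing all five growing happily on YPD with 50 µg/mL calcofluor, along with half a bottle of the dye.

Point mutations could easily have partial effects, and YPD can hide those, so the photograph rules out little. I could try 100 µg/mL, but trafficking mutants can fail at that dose without gaining chitin. I should change the medium instead.

I will use synthetic complete agar, on which cells reportedly make more chitin. Each 900 mL, sterilized and cooled, gets 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, to prevent precipitation, followed by calcofluor to 50 µg/mL.

This rests on little evidence, from YPH499, so I need a pilot. I want the lowest dose that separates the weak suppressor chs6Δ apl6Δ from chs6Δ while sparing chs6Δ apl1Δ, my nonspecific control. Wild type and chs6Δ apl2Δ will show strong sensitivity.

Then I will spot tenfold dilutions with and without dye and read them after two and three days at 30°C. Anything reproducibly more inhibited by dye than chs6Δ goes on to a chitin assay, as do doubtful negatives. I will report restoration only where chitin rises.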